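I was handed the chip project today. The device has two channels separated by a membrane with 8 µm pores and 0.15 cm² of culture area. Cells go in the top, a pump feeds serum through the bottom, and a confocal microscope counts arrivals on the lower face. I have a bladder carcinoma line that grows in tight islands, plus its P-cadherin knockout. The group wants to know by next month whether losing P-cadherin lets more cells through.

I should load a crowded layer and starve it inside the chip, keeping the serum line shut until the cells have joined up. It would be easy to inject them and start pumping immediately, but harvesting pulls apart the very contacts I am testing. Parental cells could slip through before reconnecting, and I would wrongly decide that P-cadherin does nothing. Thin loading would have the same effect, since cells need neighbours to hold on to.

First I need a trial run. I cannot assume that starvation encourages junctions in bladder cells as it does in melanoma. I will try a few densities and waiting times, including 24 hours, and look for live parental cells outlined by P-cadherin.

For the real runs, I will rinse the harvested cells and suspend them without serum, insulin or IGF1, which could hinder junction formation. My starting load is 120,000 cells/cm² × 0.15 cm², or 18,000 cells on the membrane, with extra suspension to allow for the tubing.

Both channels then get serum-free medium for 12 hours. Their volumes are tiny, so I will keep the reservoirs topped up. At the end, I will fix spare chips to check the borders and see how many cells went through early.

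Only then do I switch the bottom feed to 10% serum, slowly enough to leave the layer intact. The top stays serum-free. I will fix at around 6 hours if these cells are quick, or between 10 and 24 if they are slow, and calculate knockout arrivals over parental arrivals for each run.

To see whether contacts explain any gap, I will put both genotypes through dense and sparse loading, each with and without the wait. Cells that skip it get the same hours of starvation in a flask. Parental cells should catch up with the knockout when denied neighbours or time. If the genotypes match everywhere, I will believe it only with pictures of parental junctions in hand.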